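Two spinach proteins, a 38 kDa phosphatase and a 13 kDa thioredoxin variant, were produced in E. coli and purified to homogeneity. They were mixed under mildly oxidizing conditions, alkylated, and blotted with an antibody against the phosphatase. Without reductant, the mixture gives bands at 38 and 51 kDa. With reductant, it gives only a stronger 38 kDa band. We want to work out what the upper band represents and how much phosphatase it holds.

Start from what contributes to a band. Its signal is the sum of specific binding to the target and nonspecific binding to anything else at that position. In whole leaf extract, the second term can be large near 50 kDa, because the abundant Rubisco large subunit runs there and can give more background when unreduced. These proteins were purified from E. coli, so the mixture contains no Rubisco and that contribution is zero.

The ordinary reasoning then follows. SDS separates noncovalent partners but leaves disulfides intact. One phosphatase linked to one thioredoxin should run near 38 + 13 = 51 kDa. Reduction breaks the link and returns the phosphatase to 38 kDa, which explains both the lost upper band and the stronger monomer. We therefore read the upper band as a mixed disulfide, and confirm routinely that neither protein gives it alone.

Let U and M be the unsaturated upper and monomer signals in the unreduced lane. Each species carries one phosphatase, so the linked fraction is approximately U/(U + M), assuming similar transfer and detection.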